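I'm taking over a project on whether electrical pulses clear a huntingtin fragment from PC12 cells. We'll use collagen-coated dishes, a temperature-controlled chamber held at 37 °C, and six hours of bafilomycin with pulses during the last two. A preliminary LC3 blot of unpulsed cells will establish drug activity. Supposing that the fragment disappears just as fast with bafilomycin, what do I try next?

Overheating would be most people's worry, but the chamber's temperature is controlled.

I'm more bothered that my proof of inhibition omits the manipulation itself. A manipulation that loosens a block can produce the same result as one that bypasses it. If pulses do that here, I could spend months hunting an alternative disposal route while autophagy was responsible all along.

I know that stimulation can make the hallmarks of a bafilomycin block mostly vanish in SH-SY5Y cells, on modest evidence and without an established cause. PC12 cells may behave differently, so my next step is to find out. I'll give fragment-expressing cells vehicle or drug, pulse half of each group, and harvest everything at switch-off. Then I'll compare the drug's effect on normalized LC3-II between pulsed and sham dishes. If pulsing shrinks it substantially, I'll check viability and lysosomal acidity, and withhold any claim of autophagy independence until some block demonstrably holds during the pulses.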